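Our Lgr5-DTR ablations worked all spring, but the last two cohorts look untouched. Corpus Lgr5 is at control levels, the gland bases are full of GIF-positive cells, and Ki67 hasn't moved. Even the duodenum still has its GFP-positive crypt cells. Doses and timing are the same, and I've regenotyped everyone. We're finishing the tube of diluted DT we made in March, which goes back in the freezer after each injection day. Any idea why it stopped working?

Your DT has most likely lost activity. Dilute toxin tolerates repeated freezing and thawing poorly and sticks to tube walls. The surviving duodenal GFP-positive cells point to a systemic failure, and you've already excluded genotype and schedule.

- Retire the March tube and reconstitute a new vial of unnicked DT, or whichever form worked in spring, as the supplier directs.
- Freeze concentrated, single-use aliquots at -80°C in low-binding tubes. Dilute in sterile saline or PBS on the injection day, and inactivate any leftovers.
- Before committing a cohort, give two or three mice fresh toxin at your usual dose, commonly 50 µg/kg intraperitoneally, alongside a vehicle control. Adding two mice on the old tube would confirm the cause.
- Harvest 24 hours after the last dose. Duodenal crypt GFP and GIF-positive chief cells should be nearly gone. Corpus Lgr5 mRNA can stay at control levels despite good ablation, apparently because surviving cells upregulate it. This may not hold in every lab, so check Lgr5 against GIF counts before relying on it.

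If fresh toxin also fails, recheck the dilution arithmetic and confirm that you received active toxin, since the inactive CRM197 mutant is sold under a similar name. Then have someone watch the injections, and try another lot. Potency varies between lots, so a small dose test is worthwhile with each purchase.

Treat the last two cohorts as failed ablations, given their intact chief cells, and check the duodenum from your last apparently successful one, since the toxin may have faded gradually.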